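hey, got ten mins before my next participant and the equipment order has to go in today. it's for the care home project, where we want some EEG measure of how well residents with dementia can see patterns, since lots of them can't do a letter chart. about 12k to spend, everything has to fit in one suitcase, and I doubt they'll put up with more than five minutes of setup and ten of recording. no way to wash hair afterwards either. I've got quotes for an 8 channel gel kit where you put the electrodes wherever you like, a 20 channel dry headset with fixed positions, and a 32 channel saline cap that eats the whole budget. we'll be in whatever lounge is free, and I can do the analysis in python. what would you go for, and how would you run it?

I'd buy the 8 channel gel kit. Your signal is concentrated over the occipital pole, so good contact there matters more than coverage, and tiny dabs of gel come out with a damp wipe. Dry electrodes tend to be noisier and can hurt, while saline only wins if you need whole-head maps. Check that the quote includes battery power, a trigger input and raw data export. Add a laptop, portable screen, photodiode, photometer and spare electrodes.

Put O1, Oz, O2, POz and Iz on a soft headband, with reference and ground on the forehead. Run a sweep VEP with both eyes open and their usual distance glasses, using 80% contrast gratings at 12 reversals per second. Step from about 1 to 20 cycles per degree over ten seconds, at 1.5 metres. Aim for eight to ten sweeps, pausing whenever they look away. Close the curtains and keep screen brightness fixed.

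In Python, check all five channels are clean, then try Oz minus the mean of the other four, which can cancel more shared noise than signal. Average the sweeps, take the 12 Hz amplitude at each step, and extrapolate the falling edge to zero for acuity, using only points clearly above neighbouring frequencies. If responses are weak, try longer recordings at four or five stripe sizes.

Pilot on a few residents who can still manage a chart. The subtraction may not improve their acuity estimates, so compare its signal-to-noise and repeatability with plain Oz. Bring a neck cushion to keep high-backed armchairs off the electrodes.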